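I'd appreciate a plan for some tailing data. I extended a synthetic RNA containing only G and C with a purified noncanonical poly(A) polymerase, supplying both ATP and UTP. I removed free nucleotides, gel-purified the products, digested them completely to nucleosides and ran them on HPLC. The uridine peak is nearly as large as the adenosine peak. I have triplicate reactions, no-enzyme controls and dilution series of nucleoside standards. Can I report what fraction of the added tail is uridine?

Yes, ordinary calibration will give you that number. Surprisingly plentiful tail uridine calls for an independent preparation when it comes from adapter ligation, gene-specific PCR and amplicon sequencing. That workflow can exaggerate uridine, especially at the first tail position, and the reads themselves cannot rule out the bias. You measured nucleosides directly by HPLC, so there was no ligation, amplification or base calling to distort them. Go ahead with the data you have.

1. Assign the peaks from the retention times of your standards, and integrate adenosine and uridine using the same baseline rules in every run.
2. Fit a separate line of peak area against amount for each nucleoside. This has the largest effect on your answer, because adenosine absorbs more strongly than uridine near 260 nm. Equal areas do not mean equal amounts.
3. Convert each peak to moles as (area − intercept) / slope, staying within the range of the standards and allowing for any dilution.
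4. Subtract any background in the no-enzyme controls, matched for the amount of material processed. Your starting RNA contains neither A nor U, so it needs no further subtraction.
5. Calculate the uridine fraction for each reaction as moles of U / (moles of U + moles of A). You supplied only ATP and UTP, so that denominator represents the added tail.
6. Report all three values with their mean and standard deviation. Include the nucleotide concentrations, reaction time and size range cut from the gel, since the result describes those products under those conditions.

Describe the result as the average composition of the added residues. Digestion erases their order, so it does not say where in a tail the uridines sat. If the calibrated fraction comes out near one half, you can state plainly that about half the residues added to these products were uridine.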